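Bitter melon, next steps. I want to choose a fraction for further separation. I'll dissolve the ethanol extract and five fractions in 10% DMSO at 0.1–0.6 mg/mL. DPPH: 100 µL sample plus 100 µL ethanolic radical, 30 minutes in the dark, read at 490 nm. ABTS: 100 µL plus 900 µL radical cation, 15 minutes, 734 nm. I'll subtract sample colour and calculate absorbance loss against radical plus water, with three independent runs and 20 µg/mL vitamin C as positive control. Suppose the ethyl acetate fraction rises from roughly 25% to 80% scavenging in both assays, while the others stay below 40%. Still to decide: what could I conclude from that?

The ethyl acetate fraction looks like the strongest scavenger, with a dose response in both assays. The water control lacks DMSO, so could the solvent be contributing? DMSO traps hydroxyl radicals well but barely reacts with DPPH or the ABTS radical cation, and its final concentrations are only 5% and 1%. It is also the same in every sample at every dose, so it cannot explain a climb from 25% to 80% in one fraction while the others stay below 40%.

The reading holds. Of the samples tested, the ethyl acetate fraction has the greatest radical-scavenging activity per unit mass in these assays, and I will take it forward for separation.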